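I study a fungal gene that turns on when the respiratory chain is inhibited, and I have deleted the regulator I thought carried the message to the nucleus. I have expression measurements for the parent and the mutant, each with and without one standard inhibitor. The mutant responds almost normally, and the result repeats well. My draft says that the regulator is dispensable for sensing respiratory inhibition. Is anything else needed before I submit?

Data like these arise when a regulator is unnecessary, when it has a backup, or when the compound activates the promoter by a second route unrelated to its known target. In the last case, the deletion removes the true relay while the second route keeps expression high. Repeating the same treatment cannot separate these explanations.

First, grow both strains in a medium that makes them depend on respiration, and run time courses with unrelated perturbations, such as antimycin A, rotenone if your fungus has Complex I, and oxygen deprivation. For each, subtract untreated from treated expression on one linear scale, then divide the mutant's increase by the parent's. Consistently small fractions implicate the regulator, even if your original compound disagrees.

Second, apply that compound to cells lacking its target complex. Judge them against their own untreated level, which may be raised. If induction persists, the compound has another route.

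Your sentence becomes defensible if unrelated inhibitors agree and target deletion abolishes induction. Until then, limit the claim to the compound you used.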